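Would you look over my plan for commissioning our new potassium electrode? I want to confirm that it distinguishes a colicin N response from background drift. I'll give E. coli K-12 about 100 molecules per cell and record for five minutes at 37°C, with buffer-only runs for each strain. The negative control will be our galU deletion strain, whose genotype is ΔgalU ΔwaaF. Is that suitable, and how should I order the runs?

Yes, use it. A galU deletion is a poor control when it is the only defect, because that supply mutant responds to colicin N almost like wild type. Your strain also lacks WaaF, the heptose transferase, so its core stops before the point where glucose would be added. Any remaining UDP-glucose could not restore the binding site. Whatever explains the response of the single galU mutant, you have the preferred transferase deletion, and your dose and timing fall within the range where it gives no induced efflux.

Calibrate the electrode with potassium standards in your assay buffer at 37°C. Wash both strains and resuspend them at the same density. For each run, wait for a steady baseline, add colicin or buffer, and record for five minutes. Alternate the strains and rinse thoroughly between runs.

Subtract each strain's buffer-only trace from its treated trace. Those paired runs already provide the routine check on your control. Put the electrode into service when the wild type shows a clear rise and the double mutant tracks its blank.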